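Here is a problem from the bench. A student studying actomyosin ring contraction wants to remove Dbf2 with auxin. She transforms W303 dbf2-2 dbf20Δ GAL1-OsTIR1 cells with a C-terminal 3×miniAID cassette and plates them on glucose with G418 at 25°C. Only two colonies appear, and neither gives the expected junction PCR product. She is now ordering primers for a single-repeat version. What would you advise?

Blaming the transformation or the tag's length would cost her another month. Either one or three repeats kills this strain, even with no auxin and no OsTIR1 induction, because the tag further weakens its only source of an essential kinase activity. She should first cross in dominant CDC14-TAB6-1, which partly bypasses Dbf2 by loosening Cdc14's nucleolar anchoring, and then repeat the 3×miniAID tagging at 25°C. Those cells will grow, and galactose plus auxin will still halt their proliferation. Her ring contraction controls must carry the bypass as well.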